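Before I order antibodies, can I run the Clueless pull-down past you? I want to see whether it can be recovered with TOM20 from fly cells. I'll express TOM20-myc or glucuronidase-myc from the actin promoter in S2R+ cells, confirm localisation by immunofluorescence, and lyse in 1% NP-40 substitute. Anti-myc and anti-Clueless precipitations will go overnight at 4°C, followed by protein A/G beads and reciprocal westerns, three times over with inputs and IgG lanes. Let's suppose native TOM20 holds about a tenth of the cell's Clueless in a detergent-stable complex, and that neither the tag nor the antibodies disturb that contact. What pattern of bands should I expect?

If this experiment failed despite good inputs, correct localisation and clean IgG lanes, the likeliest hidden cause would be that too little Clueless had ended up on tagged TOM20. Untransfected cells contribute Clueless but no bait, and endogenous TOM20 competes in the rest. As a rough estimate, with 20–40% of cells transfected and tagged protein making up at least half of their TOM20, about 1–4% of total Clueless would be bound to bait. A day or more of expression allows those complexes to form. Even with incomplete capture, this is comparable to an input lane containing 1–2% of the lysate, so it should be detectable.

The opposite error would be an association created by overexpression, which the glucuronidase control could not exclude. Here, however, native TOM20 is taken to hold Clueless already. Extra bait could alter the amount recovered, but the positive conclusion would remain correct.

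A smaller practical risk is that TOM20-myc, at roughly 20–25 kDa, runs near antibody light chain. The IgG lanes would expose that interference, and a directly conjugated anti-myc or a secondary that ignores denatured light chain avoids it, which is worth considering when ordering.

The expected pattern is therefore reciprocal co-precipitation. Inputs should show similar Clueless, at roughly 160 kDa or somewhat above, together with the appropriate myc protein. Anti-myc should recover each bait strongly, with a modest but clear Clueless band only from TOM20-myc cells. Anti-Clueless should recover Clueless strongly from both lysates, along with a weaker TOM20-myc band and no glucuronidase-myc above background. IgG lanes should show essentially only antibody chains. Both partner bands will represent small fractions of their total pools, so their intensities need not match or equal a tenth. This pattern would show that the proteins share a complex, without establishing direct contact.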